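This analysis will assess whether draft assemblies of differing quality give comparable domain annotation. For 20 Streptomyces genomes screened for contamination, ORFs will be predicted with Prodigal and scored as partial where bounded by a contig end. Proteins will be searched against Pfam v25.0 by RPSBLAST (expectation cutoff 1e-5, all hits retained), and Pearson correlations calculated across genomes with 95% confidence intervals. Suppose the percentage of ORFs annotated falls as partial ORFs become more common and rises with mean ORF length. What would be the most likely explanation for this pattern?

Your genomes should each hold roughly 7,000 genes in 8 Mb, packed tightly enough that most contig breaks cut one. Roughly, 200 contigs would leave 5% of ORFs partial, while 2,000 could leave 40%. A typical 330-residue protein then becomes two pieces averaging 165 residues, against domains of about 100 to 250. Many pieces will retain too little domain to reach 1e-5, yet each counts in your denominator. If, for illustration, 75% of complete ORFs and 50% of fragments get hits, 40% partials lowers annotation to 65%.

Could real gene content explain it instead? Matching that drop would take about 700 more unrecognisable genes in place of recognisable ones, specifically in the poorer assemblies, which is unlikely within one screened genus. Frameshifts and spurious ORFs in GC-rich DNA could contribute, but these are also effects of draft quality.

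The likeliest explanation is that fragmentation truncates genes, losing detectable domains while inflating the ORF count. Partial frequency and mean length largely reflect that same process, so poorer drafts are under-annotated and not directly comparable with better ones. You can confirm this by recalculating with complete ORFs only, which should substantially flatten the trend.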